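A gel of protein secreted by yeast is meant to show whether the product is whole. Yet a disordered protein can be shortened by proteases and slowed by added sugars, leaving a fragment that looks amply long.

A sucrose gradient is meant to reveal unfinished ribosomes. Yet bacteria kept cold with vancomycin can yield a particle, perhaps from lysis, that settles among true precursors. Neither method can distinguish different objects that move alike.

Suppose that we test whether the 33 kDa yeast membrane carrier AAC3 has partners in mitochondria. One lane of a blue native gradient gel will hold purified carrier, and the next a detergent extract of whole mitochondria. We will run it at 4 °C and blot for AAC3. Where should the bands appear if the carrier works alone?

Movement again stands in for composition, with bound lipid and detergent adding bulk as the sugars did. The monomer can run near 60 kDa when purified and 120 kDa in extract, where it would pass for a complex. Soluble proteins can mislead by another route: disordered SDHAF4 can both slow its complexes and form separate oligomers at their expected position.

Findings differ among laboratories, so establish the positions locally. Run the carrier, each proposed partner and any verified candidate complex as standards, matching the extract's detergent type, concentration and lipid. Alternatively, spike purified carrier into the extract. If surroundings explain the difference, the added carrier should move up to the extract's band. Discount no candidate before this comparison, and require co-immunoprecipitation before claiming a partner.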